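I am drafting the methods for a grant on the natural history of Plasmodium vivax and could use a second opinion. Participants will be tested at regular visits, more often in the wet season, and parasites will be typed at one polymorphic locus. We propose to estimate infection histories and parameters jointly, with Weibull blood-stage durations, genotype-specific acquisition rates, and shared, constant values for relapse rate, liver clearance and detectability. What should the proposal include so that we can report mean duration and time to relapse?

Include a test of whether your analysis recovers known values, and make the reporting depend on it. When vivax cohorts are simulated with one locus, the model you describe consistently underestimates blood-stage duration and time to relapse. Read directly, its output suggests briefer infections and more frequent relapses than really occur.

I would promise the following work.

1. Fit the field data to obtain a provisional mean duration d, Weibull shape k, detection probability per sample, and the acquisition, relapse and liver-clearance rates.

2. Define two scenarios, one with mean d and one with a mean about three times as long. In each, use your fitted k and a scale equal to the mean divided by Γ(1+1/k), with Γ denoting the gamma function. The second scenario is essential because d comes from the very model under test.

3. Simulate a few cohorts per scenario, recording the true time to relapse as well. Apply your detectability and your actual calendar, including the extra wet-season visits.

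4. Refit every cohort with the priors used for the field data. Adjusting them towards the known answer would test a different analysis.

5. Compare both estimated times with their true values. Don't substitute a fit to alternate visits or a fit without relapses, since either could agree with your main result while also running short.

Then state the reporting rules in advance. Recovery in both scenarios allows ordinary estimates and credible intervals. Substantial errors in both directions mean that the quantity is poorly identified and supports no bound. Short refits mean that you report probable lower bounds, explaining that these are uncorrected and that the true means may greatly exceed the upper credible limits.

Should the funder need more than a bound, the first thing to try is multilocus genotyping with a model of parasite relatedness. Its success isn't assured, so budget for repeating these five steps on that analysis too.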